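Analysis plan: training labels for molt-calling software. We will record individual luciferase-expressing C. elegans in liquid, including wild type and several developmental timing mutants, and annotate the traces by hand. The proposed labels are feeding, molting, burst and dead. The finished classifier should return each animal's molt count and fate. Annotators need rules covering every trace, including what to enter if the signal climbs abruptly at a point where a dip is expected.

We will add the label "suspected defective molt" for any rise replacing an expected dip. In liquid-cultured lin-28; lin-46 double mutants, this pattern at the fourth molt accompanies failure to shed pharyngeal cuticle. Because vulval bursting also raises luminescence, labeling by shape alone would teach the software to blame the wrong tissue. The shedding link is established only for that genotype and molt, so anatomy will determine final labels. We will recover flagged animals from their wells, examine heads and vulvas, and assign burst, dead or finished molting only after that examination.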